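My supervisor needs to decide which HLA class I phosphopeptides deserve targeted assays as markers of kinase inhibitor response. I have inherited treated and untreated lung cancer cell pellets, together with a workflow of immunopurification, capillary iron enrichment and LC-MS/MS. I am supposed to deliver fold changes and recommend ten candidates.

These intensities come from whichever peptides survive preparation from a detergent lysate and then ionize. C18 desalting can shed hydrophilic candidates yet retain signal-suppressing detergents and polymers, skewing my ranking. I'll instead load a hydrophilic interaction tip in 90% acetonitrile/20 mM ammonium formate (pH 3), wash, and elute with 50% acetonitrile/0.2% acetic acid. Lysis will include 100 U/mL Benzonase and 2 mM MgCl₂ so DNA doesn't jam the capillary. Both esterification rounds will last just 15 minutes, limiting byproducts. Since the improvement for phosphopeptides is unproven, I'll check one sample with both cleanups.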